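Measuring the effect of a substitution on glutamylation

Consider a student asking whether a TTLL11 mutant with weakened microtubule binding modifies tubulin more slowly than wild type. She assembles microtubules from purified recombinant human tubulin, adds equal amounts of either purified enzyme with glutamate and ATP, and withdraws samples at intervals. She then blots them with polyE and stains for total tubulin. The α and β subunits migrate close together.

Closely spaced bands are a concern when TTLL11 is assayed in transfected HEK293T cells. There, an unknown substrate between the subunits remains glutamylated by binding mutants and must be excluded. This student's defined mixture contains no such cellular protein, so ordinary densitometry is appropriate.

She should measure both subunits together within the blot's linear range, normalise to total tubulin, and subtract the time-zero value. She then fits a line to the early points for each enzyme. The mutant's slope divided by the wild-type slope gives its relative activity.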